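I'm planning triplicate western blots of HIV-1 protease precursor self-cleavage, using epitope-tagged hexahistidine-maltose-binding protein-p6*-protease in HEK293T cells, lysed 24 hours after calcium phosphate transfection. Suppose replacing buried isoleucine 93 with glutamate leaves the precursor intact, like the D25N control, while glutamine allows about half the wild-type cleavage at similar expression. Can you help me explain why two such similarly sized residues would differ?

Glutamate and glutamine have nearly the same shape, but one ends in a carboxylate and the other in a neutral amide. Replacing a buried isoleucine with either sacrifices hydrophobic packing. Glutamine can partly compensate through hydrogen bonds, whereas glutamate at cytosolic pH must also bury a charge, take up a proton or distort the structure to reach water. That extra cost is roughly a few kilocalories per mole. Self-cleavage requires the precursor to fold and form a weak, transient dimer, and residue 93 lies close to the C-terminal strand of the dimer interface, so such a penalty can readily abolish detectable activity.

I did consider whether the bulky maltose-binding protein could create the difference. It can influence solubility and precursor processing, but both mutants carry the same partner, separated from the protease by p6*. To produce this contrast on its own, it would have to discriminate between two side chains inside another domain, which is much less likely than a direct effect on folding. Wild-type cleavage shows that the fusion is competent, D25N shows that cleavage needs the protease's active site, and similar expression argues against a concentration effect on dimerisation.

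The blot also records accumulated processing over 24 hours. If wild type cleaves quickly, half as much cleavage could conceal a considerably larger fall in rate for glutamine. That limits the kinetic interpretation but leaves the order intact.

The likeliest explanation is therefore charge. Position 93 partly tolerates a neutral polar residue, while a negative charge destabilises the fold or dimer enough to leave I93E looking like D25N. You can report that difference for this precursor construct, presenting impaired folding or dimerisation as the inferred mechanism.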